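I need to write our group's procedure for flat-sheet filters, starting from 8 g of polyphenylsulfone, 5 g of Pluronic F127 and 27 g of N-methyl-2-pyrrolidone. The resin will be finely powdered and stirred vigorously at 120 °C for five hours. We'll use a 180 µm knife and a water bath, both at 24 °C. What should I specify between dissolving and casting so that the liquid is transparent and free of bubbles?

Undissolved resin would be most people's worry, but five hours of hot stirring is ample for a fine powder.

The less obvious matter is whether two dissolved polymers will share one phase at these loadings. Dissolving and staying mixed are different things. Heat can speed the first while opposing the second, and where that happens, the instinct to warm a hazy flask only prolongs the haze.

My masses work out to 20 wt.% polyphenylsulfone and 12.5 wt.% F127. That falls in a range known to remain two-phase from 20 °C until the solvent boils. If I wrote "keep at 50 °C until transparent", colleagues would wait indefinitely, and then probably blame wet solvent.

The procedure must therefore put the bubbles first and the clearing last. I'll specify about 12 hours closed at 60 °C, cooling to ambient, and gentle remixing of any layers, with a note that cloudiness is expected. Next comes sealed chilling to about −16 °C, where it may gel. I'll start with overnight and compare aliquots to find the shortest hold that works.

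The flask then returns to 20–25 °C by itself, closed against condensation. It should be clear and lump-free, or else go back for longer. Casting follows promptly, since the liquid is metastable and is usable only because separation restarts slowly. My last instruction will be never to rewarm it, even to thin it or shift a bubble.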